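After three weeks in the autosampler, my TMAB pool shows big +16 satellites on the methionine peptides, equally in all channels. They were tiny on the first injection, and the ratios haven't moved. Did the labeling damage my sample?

No, the labeling is very unlikely to be responsible. The satellites were tiny after labeling and grew during storage, which points to ordinary methionine oxidation (+15.995 Da) in the vial. Because the channels were already pooled, they oxidized together, so your ratios remain usable. The main cost is weaker signal, since each peptide is split between two forms.

- Use the first injection as your primary data for methionine peptides.
- Search later runs with methionine oxidation as a variable modification. The sulfoxide usually elutes earlier and often loses 64 Da on fragmentation.
- Calculate ratios within each form, comparing oxidized with oxidized, and check that the two agree.

If the satellites coelute exactly with their parents, the oxidation is happening in the source instead. In that case, lower the spray voltage or replace the emitter.

Move the remaining pool to -80 °C in tightly capped, low-binding tubes. If an important peptide has become too weak, inject more or use a frozen aliquot, as chemical reduction is rarely worth the losses. Next time, freeze single-use portions straight after pooling and load only a day or two's worth.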